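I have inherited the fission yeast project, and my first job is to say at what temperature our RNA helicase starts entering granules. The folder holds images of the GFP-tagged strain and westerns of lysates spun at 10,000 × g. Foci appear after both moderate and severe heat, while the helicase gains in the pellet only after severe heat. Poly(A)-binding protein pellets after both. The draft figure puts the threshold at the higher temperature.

The moderately heated cells have foci with no matching pellet signal. A pellet holds only what survives lysis, and assemblies made under gentle stress can come apart in the extract. Our threshold might therefore mark where the association becomes sturdy. Poly(A)-binding protein cannot reassure me, since it can sediment while another protein washes away.

I need to crosslink before breaking the cells. When heating ends, I will halve every culture, including the unheated one. One half gets harvested directly. The other gets 1% formaldehyde for an hour in ice water, then 0.1 M glycine and a wash. I will fractionate both, reverse the crosslinks in sample buffer for 20 minutes at 95°C, and compare each pellet-to-supernatant ratio with its identically handled unheated control. Pyruvate kinase must stay soluble, or I may just be trapping cytosol.

If moderate heat gives enrichment only with fixation, I will lower the threshold and call that association probably labile. The recipe has slim support, from one budding yeast protein, so those controls will guide any adjustments here.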